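Can a sample come through washing apparently whole, yet lack something essential? A kinase stalled on its substrate stays attached when washed on beads, but probably loses its bound ADP. Added ATP then frees it without help, so its regulators seem unnecessary unless ADP is restored first. Processing can break weak attachments while strong ones give false reassurance.

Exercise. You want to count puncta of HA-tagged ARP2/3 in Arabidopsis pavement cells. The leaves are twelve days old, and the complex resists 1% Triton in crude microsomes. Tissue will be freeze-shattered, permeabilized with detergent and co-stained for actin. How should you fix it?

Solution. The target must stay put through several baths before anyone sees it, and whatever is loosely held can leave with the liquid. Like the kinase, actin may remain while ARP2/3, like ADP, departs. You would count too few puncta and call the complex scarce. Unlike ADP, it cannot be put back, so it must be secured beforehand.

Despite its resistance in microsomes, ARP2/3 can wash out of aldehyde-fixed cells, presumably because aldehydes anchor it slowly or incompletely. Use the crosslinker MBS before and during fixation. Pre-fix for 20 minutes in PIPES–EGTA–magnesium buffer containing 400 µM MBS and 0.05% Triton. Fix for an hour in that buffer with 200 µM MBS, 0.05% Triton, 2% formaldehyde and 0.5% glutaraldehyde. Wash, shatter, and permeabilize for an hour in 0.1% Triton.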